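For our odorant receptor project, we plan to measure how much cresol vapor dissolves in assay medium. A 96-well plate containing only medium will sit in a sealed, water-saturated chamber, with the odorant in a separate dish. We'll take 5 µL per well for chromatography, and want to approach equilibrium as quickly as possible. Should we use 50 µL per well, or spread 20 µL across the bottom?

Liquid carryover is the common worry, but your separate dish prevents it.

Thinning a layer to hasten delivery can be a false economy when the layer also maintains whatever produces the signal. With live GloSensor cells, 20 µL gives about a third of the response at 50 µL, probably because the cells are stressed or short of substrate. That is why those assays start at a uniform 50 µL.

For that to happen, there must be cells or a reporter to impair, and your wells contain neither. The chromatograph performs the same whatever depth its sample came from, so ordinary transport reasoning applies: less liquid under the same surface equilibrates sooner. Use 20 µL, spread over the well bottom, and take your 5 µL samples as planned.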